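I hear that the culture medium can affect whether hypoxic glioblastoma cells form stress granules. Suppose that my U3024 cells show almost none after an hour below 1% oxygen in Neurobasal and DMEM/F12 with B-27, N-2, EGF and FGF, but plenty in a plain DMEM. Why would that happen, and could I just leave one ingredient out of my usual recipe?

Sodium pyruvate is the likeliest reason, provided your plain DMEM lacks it. U3024 cells readily form granules within an hour of severe hypoxia in pyruvate-free DMEM. Neurobasal contains pyruvate and appears able to block them, though that is less firmly established. Moving to plain DMEM also takes away antioxidants and growth factors, which could make cells more sensitive to hypoxia. You therefore can't count on dropping a single ingredient.

To test the explanation, run your growth medium, pyruvate-free DMEM and the same DMEM plus 1 mM pyruvate, each in hypoxia and normoxia. Losing granules with the add-back would implicate pyruvate separately from the other changes. Fix every dish immediately, since granules can disperse within 15–30 minutes of reoxygenation, and count cells with cytoplasmic foci that stain for both TIAR and G3BP2.

Your main experiment needn't wait for that answer, because the complete switch works whichever explanation holds. Put the cells in serum-free, high-glucose DMEM with glutamine and no pyruvate about an hour before their one-hour exposure.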